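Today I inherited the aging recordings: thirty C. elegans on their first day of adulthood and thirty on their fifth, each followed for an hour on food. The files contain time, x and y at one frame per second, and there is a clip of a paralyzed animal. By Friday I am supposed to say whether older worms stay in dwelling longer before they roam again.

I need bouts that survive a bad frame. Gaussian emissions would let single outliers flip a hidden Markov model's state, even with logged speeds, shortening the very durations I'm comparing. I'll use Student's t emissions (ν = 5), share the covariance, and fix switching at Δt/τ while fitting, starting with τ = 86,400 s and then varying it. Old worms move slowly, making turning angle especially unreliable, so I'll flag reversals by v₁·v₂ < 0. Speed and reversal-corrected acceleration go in as asinh(value/noise), with noise from the paralyzed animal, since their correlation helps distinguish dwelling.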